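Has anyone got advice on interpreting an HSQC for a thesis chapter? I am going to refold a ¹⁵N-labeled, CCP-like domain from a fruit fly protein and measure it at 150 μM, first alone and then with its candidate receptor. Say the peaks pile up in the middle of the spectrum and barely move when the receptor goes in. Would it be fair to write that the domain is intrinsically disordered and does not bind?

That sentence could be wrong on both counts, because the visible peaks may represent only flexible stretches of your protein. Refolded TGM-D1 has the same piled-up appearance, yet reveals many dispersed peaks at 20 μM in 10 mM CHAPS. It may be folded and aggregated to begin with, or the detergent may support a fragile fold.

The first thing to try with your fly domain is that same combination. Take it down to roughly 20 μM, increase CHAPS gradually to 10 mM, rerun the HSQC with plenty of scans, and count the peaks. Continued crowding calls for work on disulfides, refolding and boundaries.

Even if the spectrum improves, a negative titration in that tube won't exclude binding. Labeled TGM-D1 in CHAPS barely responds to TβRI, while most backbone signals of labeled TβRI fade when it meets TGM-D1 without detergent. So mix your ¹⁵N-labeled receptor with 1.2 equivalents of unlabeled domain in detergent-free buffer and track both fading and movement. Include a nonbinder, bearing in mind that fading can reflect nonspecific sticking. Run both experiments before writing the chapter.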